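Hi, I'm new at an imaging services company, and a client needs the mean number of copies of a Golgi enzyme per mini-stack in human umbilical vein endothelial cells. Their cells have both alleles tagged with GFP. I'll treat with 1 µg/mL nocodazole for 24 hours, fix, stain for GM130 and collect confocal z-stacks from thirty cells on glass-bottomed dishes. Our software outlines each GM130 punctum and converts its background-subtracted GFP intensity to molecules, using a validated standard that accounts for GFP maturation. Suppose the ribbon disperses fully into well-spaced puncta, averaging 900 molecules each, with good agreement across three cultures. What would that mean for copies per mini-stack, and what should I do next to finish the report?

The measurement gives molecules per GM130 punctum, so the first issue is whether the molecules are counted correctly. Tagging both alleles removes the untagged pool, and the validated standard accounts for immature GFP. Background is subtracted, and z-stacks capture each object's depth. Agreement across three cultures makes sampling noise an unlikely explanation for the value, although it cannot expose a bias shared by all three.

The treatment could change the quantity being measured, because enzyme recycles through the endoplasmic reticulum and a day without microtubules may alter its abundance. That makes the result specific to nocodazole-treated cells, which is a matter of stating the conditions. It does not invalidate the calibration.

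The harder step is equating one punctum with one mini-stack. A single stack holding 900 molecules and two adjoining stacks holding 450 each would give the same integrated signal. Mini-stacks are only about half a micrometre across, and confocal resolution is roughly 250 nanometres laterally and considerably worse axially, so touching stacks can be outlined as one object. Nocodazole disperses the ribbon, but it does not guarantee separation into single stacks, and those gathered at the same ER exit site may remain together.

Wide spacing rules out accidental overlap between puncta but says nothing about their internal composition. Even a narrow intensity distribution would not settle this, since consistent pairs would also look uniform. The missing quantity is the mean number of stacks per punctum, which requires seeing the cisternae in three dimensions.

Treat 900 as copies per punctum in nocodazole-treated cells. That figure is well supported, but there is a real risk that it overstates copies per mini-stack, twofold if stacks are paired. Before finishing the report, obtain correlative volume electron microscopy of identically treated cells, count the stacks within representative GM130 puncta, and divide 900 by the mean count.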